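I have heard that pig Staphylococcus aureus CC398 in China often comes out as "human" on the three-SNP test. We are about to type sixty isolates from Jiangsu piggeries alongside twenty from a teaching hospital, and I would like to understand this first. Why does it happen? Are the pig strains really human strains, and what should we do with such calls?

It happens because the SNPs mark one branch, the classic European and North American livestock lineage. Most Chinese livestock isolates that type as human sit in a different, regional clade, made up mostly of methicillin-susceptible animal isolates with some from people. The call says only that they are outside the classic branch.

Members of that clade lack a complete human immune evasion cluster, whereas Chinese hospital CC398 MRSA form their own clade and have one. Adaptation to animals is probably the reason, although the clades also differ in ancestry and sampling. Sampling animals alongside healthy people without farm contact would show whether it also circulates away from farms.

For your project, place all eighty isolates in a recombination-masked tree with classic livestock references and regional animal and human genomes, including susceptible ones. Add host, scn, chp, sak and tet(L) to the tips. An incomplete cluster together with tet(L) supports livestock association, while a complete cluster in a pig isolate fits spillover better. Count how many of your pig isolates join the regional clade, and report those as livestock-associated.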